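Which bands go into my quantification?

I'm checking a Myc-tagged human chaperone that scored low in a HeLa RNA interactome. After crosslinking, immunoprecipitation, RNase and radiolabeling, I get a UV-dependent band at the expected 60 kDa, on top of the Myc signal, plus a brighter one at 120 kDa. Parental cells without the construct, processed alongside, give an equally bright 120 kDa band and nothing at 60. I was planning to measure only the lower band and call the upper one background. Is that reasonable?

Best answer: A quick whole-lane total would credit your chaperone with someone else's RNA, and so would calling the upper band an active dimer. Your plan is right.

A band of unexpected size deserves more attention when it depends on the tagged protein and lines up with a faint tag-reactive species. A small fraction of the protein may then account for much of the binding, and you would score that fraction separately and exclude cleavage after lysis. Your 120 kDa signal, however, is just as strong in parental cells, which contain no Myc-tagged chaperone in any form. It comes from something that the beads or antibody recover regardless.

Draw your box at 60 kDa, subtract the background and divide by the Myc signal of that band on an unsaturated exposure. Since this label requires both UV and the construct, and coincides with your protein, it supports direct RNA contact. Show the full membrane with the parental lane, and mark the upper band as nonspecific.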